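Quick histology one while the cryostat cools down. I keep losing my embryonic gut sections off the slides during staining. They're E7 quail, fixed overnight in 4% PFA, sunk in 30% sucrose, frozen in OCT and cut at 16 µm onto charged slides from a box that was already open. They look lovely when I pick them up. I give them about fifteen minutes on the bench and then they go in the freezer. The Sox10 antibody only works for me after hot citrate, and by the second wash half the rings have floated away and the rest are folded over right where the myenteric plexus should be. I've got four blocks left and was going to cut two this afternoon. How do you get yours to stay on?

Dry them much longer, as fifteen minutes is probably too little for 16 µm sections facing hot citrate. This afternoon I'd do the following.

- Open a fresh box of charged slides, such as Superfrost Plus, because adhesion declines once they're exposed to air and humidity.
- Cut at 10 to 12 µm and dry for one to two hours at 37°C, or overnight at room temperature. Freeze in a sealed box with desiccant, and let it warm fully before opening.
- Before retrieval, dry for another 30 minutes, post-fix in 4% PFA for ten minutes and rinse in PBS.
- Keep the citrate below boiling, since bubbles lift sections. Try 80 to 85°C for 20 to 30 minutes in a water bath, then let the slides cool in the buffer.
- Wash by lowering slides gently into jars, without rocking or squirting.

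Cut just one block today, and test a few slides with your usual retrieval against the gentler version, checking both retention and Sox10 signal.

If the rings still lift, try chrome alum gelatin slides with retrieval nearer 70°C for longer. For future embryos, you can also do the citrate step on whole fixed guts before sucrose, so the sections never need heating.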